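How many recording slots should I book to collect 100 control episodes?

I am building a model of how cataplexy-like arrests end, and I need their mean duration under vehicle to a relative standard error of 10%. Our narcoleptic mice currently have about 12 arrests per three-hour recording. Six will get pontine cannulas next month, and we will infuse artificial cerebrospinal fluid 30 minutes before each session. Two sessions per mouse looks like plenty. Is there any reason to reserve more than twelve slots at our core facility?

Yes, you could need well over a hundred. Your episode target is right: durations are roughly exponential, so N arrests give a relative standard error near 1/√N. But a pontine implant plus a recent infusion can nearly abolish arrests, even with vehicle alone.

Assume that you keep 5% of the present rate, or 0.6 per session. Twelve slots would then supply about seven episodes, giving an error near 40%, and at least half the recordings would probably be blank.

Divide your target by the expected count to get the booking. That is 100/0.6, or about 170 sessions. Keeping 10% would require about 85, and keeping 2% about 420.

Support for these percentages is limited, so measure your own before paying. Record the first animals preoperatively, once healed without infusion, and after vehicle. If infusion causes the drop, try habituation or remote delivery, though neither is a proven fix. Preoperative episodes can help you develop the model, but a handful of vehicle episodes cannot show that durations match across the two conditions.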